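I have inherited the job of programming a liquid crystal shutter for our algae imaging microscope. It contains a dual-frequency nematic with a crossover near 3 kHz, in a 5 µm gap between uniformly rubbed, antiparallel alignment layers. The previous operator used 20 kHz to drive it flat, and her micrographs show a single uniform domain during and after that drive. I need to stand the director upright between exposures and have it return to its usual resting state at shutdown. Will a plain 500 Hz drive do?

I would distrust low frequency alone if I had to erase a metastable disclination grid from a patterned cell. That grid can partly return at zero field, which is the reason for first sweeping down through the crossover to disrupt it. But these surfaces are uniformly rubbed, and the cell stays a single domain, so it stores no network. Ordinary dielectric switching is all I need. I will apply 500 Hz, raise the voltage until transmission levels off, and let the surfaces restore planar alignment when I switch off.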